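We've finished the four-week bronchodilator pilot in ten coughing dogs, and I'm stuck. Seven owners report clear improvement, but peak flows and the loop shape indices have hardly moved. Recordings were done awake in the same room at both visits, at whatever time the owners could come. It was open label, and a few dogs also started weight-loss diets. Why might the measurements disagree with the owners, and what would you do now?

My best bet is owner expectation plus natural fluctuation, although a real benefit could have been missed.

1. Open label studies flatter treatment, and dogs often enrol at their worst. Check against any cough diaries or videos.
2. Tidal loops are insensitive, and cough can improve without airflow changing. Compare your changes with repeatability between days. If severe bronchial collapse is suspected, also compare flow-time plots, since loops can hide its long, low-flow expiratory tail, which moves little air. Whether that tail tracks treatment response is unknown.
3. Variable timing may have missed the drug's peak. Check dosing times, then record before dosing and at expected peak effect.
4. Weight loss can ease coughing, so see whether the improvers actually lost weight.

I'd report the pilot as inconclusive and plan a blinded, placebo-controlled crossover with a two-week run-in, adequate washout, stable diets and fixed appointment times. Make overnight audio cough counts the primary outcome, using the run-in variability to check your sample size.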